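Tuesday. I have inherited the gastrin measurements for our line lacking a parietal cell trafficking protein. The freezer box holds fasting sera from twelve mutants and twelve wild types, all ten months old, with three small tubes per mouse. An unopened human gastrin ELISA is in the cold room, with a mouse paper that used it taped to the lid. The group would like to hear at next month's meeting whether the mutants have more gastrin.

Would I believe this plate if the genotypes came out equal? Not yet. A human kit can be published for mice and still miss real hypergastrinaemia. The evidence concerns just one ELISA, so mine may be fine, but I need to see it detect high mouse gastrin. Human spikes cannot show that, and a cross-reacting substance could dilute linearly.

My first job is therefore to request serum from four mutants that cannot secrete acid and have established high gastrin, plus four matched normals, fasted and handled like ours. They will take 16 wells, leaving 48 for study duplicates, 16 for standards and blanks, and 16 for spikes and dilutions. I will dilute high serum into the normal range, since seeing a huge rise does not guarantee seeing a doubling.

I will read the controls first, using exp(mean ln positive − mean ln normal) and a Welch interval on the logs. If they separate about as expected, I will analyse our mice likewise. If the gap is absent or badly shrunken, the plate is uninformative, and unthawed tubes go for mouse-validated radioimmunoassay.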